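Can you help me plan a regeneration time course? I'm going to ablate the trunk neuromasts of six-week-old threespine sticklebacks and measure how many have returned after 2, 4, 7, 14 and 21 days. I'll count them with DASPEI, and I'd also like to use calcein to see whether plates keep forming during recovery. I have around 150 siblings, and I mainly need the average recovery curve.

Most people would restain the same animals at every visit. However, multiple rounds of DASPEI make labelling unreliable in developing sticklebacks, and an unlabelled neuromast would look like failed regeneration. This hasn't been rigorously documented, and labs' findings conflict.

Assign separate ablated and sham-treated fish to each day. Use additional groups for the baseline and for confirming ablation, since those stains count as exposures too. Give each fish 0.2% calcein in zebrafish embryo medium for 10 minutes, then, one to two days later on its scoring day, a single 15-minute bath of 0.025% DASPEI. Follow plates in other, individually housed fish with weekly calcein only.

Check the effect by restaining some unablated fish on the entire schedule. Compare their counts and brightness with stage-matched shams receiving DASPEI for the first time, keeping handling, anaesthesia and imaging equal. If both decline, review stage, handling and the dye. If both stay bright and match, restaining is reasonable.

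For your average curve, use the once-stained groups and express each count relative to that day's shams.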